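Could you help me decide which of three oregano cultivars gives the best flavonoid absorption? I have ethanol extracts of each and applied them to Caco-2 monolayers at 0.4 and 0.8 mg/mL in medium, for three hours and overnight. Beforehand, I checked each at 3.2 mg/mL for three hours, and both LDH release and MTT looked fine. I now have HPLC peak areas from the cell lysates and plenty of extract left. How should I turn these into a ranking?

Hold the ranking until you have measured leakage at 0.4 and 0.8 mg/mL. An ethanolic extract can look harmless at a high, precipitating dose yet damage membranes at a quarter or an eighth of it, exactly where you worked. Your peak areas could partly reflect injury.

1. For each cultivar, run 0.05, 0.1, 0.2, 0.4, 0.8, 1.6 and 3.2 mg/mL together. Omit the top two if you are short of wells.

2. Prepare the dilutions in ethanol and add the same volume of each to medium. Include ethanol-only and fully lysed wells.

3. Read cell-free mixtures at 370 nm, spin briefly at low speed, and read the supernatants. Percentage loss is 100 × (before − after) / before. If it climbs with dose, material is precipitating. Spinning it out will not make the top dose a valid test.

4. Measure LDH at three hours and overnight, since longer contact can bring damage down to severalfold lower doses.

5. Wash those monolayers and run MTT. It can stay high in leaking cells early on, so it cannot rescue a failed dose.

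6. Plot 100 × (treated − vehicle) / (lysis − vehicle) against dose. Starting at the bottom, keep only tested doses below the first to exceed your limit, conventionally 10%. Distrust any recovery above it. If 0.05 fails, dilute further.

7. Add each extract to cell lysate to see whether it suppresses the LDH signal. A pass does not clear doses you never put on cells.

Then repeat uptake at a dose and time that all three extracts pass, confirm low LDH in the medium from those very wells, and rank on those data.

The evidence for this reversal is limited to one plant and one cell clone. Precipitation is an unproven cause, and assay inhibition remains possible. Your curves may simply rise with dose, and the series will tell you.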